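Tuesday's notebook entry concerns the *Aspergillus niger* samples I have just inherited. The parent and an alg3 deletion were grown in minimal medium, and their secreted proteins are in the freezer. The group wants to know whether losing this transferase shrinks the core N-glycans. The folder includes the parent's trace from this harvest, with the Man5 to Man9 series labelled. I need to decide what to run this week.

Do I need fresh cultures in a richer broth first? I would if the parent might not be making the glycans I am supposed to track. That happens with Och1 in *A. fumigatus*, whose products appear in Sabouraud broth but are undetectable in minimal medium, leaving wild type and mutant looking alike. For such a question I would want both media, broth blanks and a constitutively expressing strain to tell an idle pathway from a dead enzyme.

My question is about cores, though, and the trace in the folder already shows them in this very harvest. Alg3 helps assemble the precursor from which they come. There is plainly something here for the deletion to change, so minimal medium is suitable and I can use the frozen material.

I will release glycans from equal amounts of protein, label them together and run both strains beside Man5GlcNAc2 to Man9GlcNAc2 standards and a preparation blank. Then I will look for a shift towards smaller species. Any shifted peaks will go for mass spectrometry, because migration alone cannot give me their composition, and I will ask for ordinary complementation to tie the change to the gene.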